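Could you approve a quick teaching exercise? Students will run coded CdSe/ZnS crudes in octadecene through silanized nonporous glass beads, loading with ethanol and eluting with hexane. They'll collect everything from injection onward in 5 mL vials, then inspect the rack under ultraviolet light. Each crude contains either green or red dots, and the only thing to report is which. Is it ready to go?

Your loading solvent dissolves the liquid that would hold the particles on the packing, and that generally weakens capture. These beads retain dots in a film of oil. Ethanol thins the film and produces agglomerates that don't stick unassisted, so some dots may well emerge early. Anyone measuring yield in the hexane alone would find it reduced.

Your students, however, keep every fraction and need only a colour. Dots that escape during loading land in the first vials, while captured dots land in the last, and both go under the lamp. Clumping won't turn a green emitter into a red one. Poor capture can change which vial glows, but it can't change the identification.

Run it as written, with ethanol, and have them report the colour they see in the rack.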